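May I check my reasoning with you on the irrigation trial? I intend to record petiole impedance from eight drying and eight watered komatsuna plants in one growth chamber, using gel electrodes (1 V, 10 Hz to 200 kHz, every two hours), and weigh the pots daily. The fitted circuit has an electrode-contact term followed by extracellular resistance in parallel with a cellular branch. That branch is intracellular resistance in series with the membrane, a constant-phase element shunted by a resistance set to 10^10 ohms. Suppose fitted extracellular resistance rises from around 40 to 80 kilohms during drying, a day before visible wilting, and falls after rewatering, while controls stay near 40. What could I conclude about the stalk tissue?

My first thought is the gel, which can dry out or exchange salt and water with the stalk. But watered plants share the gel, chamber and repeated 1 V excitation, and they stay steady. Contact impedance is fitted separately, and gel ageing would not reverse on watering the pot. A shrinking stalk could reversibly reduce contact area, but compliant gel is unlikely to lose enough before wilting to double the fitted resistance, especially if the contact term stays steady.

Could shrinkage itself explain it? At fixed resistivity, the cross-section would have to halve, meaning about 30% less diameter. Before wilting I would expect roughly a few percent. The fixed membrane shunt is harmless too, since 10^10 ohms is effectively an open circuit beside 80 kilohms.

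I would conclude that drying reversibly reduces the conductance of the stalk's extracellular pathway by about half, providing a sign of water stress a day before visible wilting. The likeliest cause is less water, and less continuous water films, in the cell walls and other extracellular spaces. Ion concentration also affects resistance, so I would not translate this into a halving of water content or infer membrane damage.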